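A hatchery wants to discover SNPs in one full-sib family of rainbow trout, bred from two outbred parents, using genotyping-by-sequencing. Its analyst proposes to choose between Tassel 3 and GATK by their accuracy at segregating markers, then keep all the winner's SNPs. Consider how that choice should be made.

**What would the proposal overlook?**

It misses false SNPs at apparently monomorphic sites. In cassava, Tassel 3 can make about 30 times more than GATK despite stricter filtering. Trout need checking.

**How should the analyst compare?**

Exclude fixed non-reference sites, assign Mendelian classes by heterozygosity and allele frequency, and tally impossible genotypes per class at equal yields of segregating calls. The approach still awaits confirmation by independent genotyping.

**Which count matters most?**

Count SNPs heterozygous in under 20% of called fish. If the preferred caller gives severalfold more, or both give many, discard them.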